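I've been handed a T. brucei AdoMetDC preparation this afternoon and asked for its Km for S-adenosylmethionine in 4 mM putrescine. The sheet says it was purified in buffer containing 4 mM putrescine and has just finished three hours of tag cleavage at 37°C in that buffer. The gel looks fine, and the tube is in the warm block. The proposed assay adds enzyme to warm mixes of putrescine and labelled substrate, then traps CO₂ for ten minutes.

Is there any reason not to start with enzyme? There would be if this stock had been kept without putrescine. The enzyme appears to take a long time to respond, even to millimolar amounts, so a ten-minute reaction could end well before it reached full speed. In that case I would give it about two hours with the activator at 37°C and add substrate afterwards.

But this protein has been in 4 mM putrescine since purification, including the last three hours at assay temperature. That already exceeds the exposure reported to give maximal activity. The reaction mixes contain the same concentration, so transferring the enzyme changes nothing about its activator. I have no slow transition left to wait for, and nobody has asked for a putrescine-free rate.

I'll run the assay as proposed. I will spread substrate concentrations on either side of the expected Km, start each tube with enzyme, seal it promptly and quench with acid. After subtracting enzyme-free blanks and making the usual check for linearity, I'll fit v = Vmax[S]/(Km + [S]) and report Km at 4 mM putrescine.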